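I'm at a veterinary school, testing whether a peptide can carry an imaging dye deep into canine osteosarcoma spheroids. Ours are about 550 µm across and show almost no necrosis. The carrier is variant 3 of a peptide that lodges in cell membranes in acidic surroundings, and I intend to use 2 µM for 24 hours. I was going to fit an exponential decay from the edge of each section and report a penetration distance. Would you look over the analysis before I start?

Hold off on the exponential, because your curve may well climb toward the center. Your carrier, pH-low insertion peptide (pHLIP), is thought to remain in membranes once inserted. A slow supply can therefore load an acidic core heavily within a day. Anticipate a moderately stained outer 50 µm, a minimum around 50-100 µm, and much stronger fluorescence inside. No single decay length describes that shape.

Keep your dose and timing, and add a parallel group with K-pHLIP, which lacks acid-driven insertion. Wash, fix with 4% paraformaldehyde, and take 5 µm cryosections at the widest plane. Graph background-subtracted signal in 20 µm shells. With different dyes, calculate S(d) = P(d) − K(d) × P(rim)/K(rim), where P is carrier intensity, K is control intensity and d is depth.

Report the trough position and core-to-rim ratio. Interpret shared edge staining as likely adsorption, and a carrier-only inner rise as acid-dependent accumulation.

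I am extrapolating from one colorectal line. Should your canine cores stay dark, vary incubation length and spheroid size before blaming penetration.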